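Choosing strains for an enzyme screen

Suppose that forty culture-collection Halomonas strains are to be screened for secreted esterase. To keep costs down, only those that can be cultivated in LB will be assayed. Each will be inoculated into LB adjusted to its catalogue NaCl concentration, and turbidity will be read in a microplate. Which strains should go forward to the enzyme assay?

About a fifth of Halomonas strains fail in LB at their catalogue NaCl concentration, chiefly those listed at 5% or less. Roughly three quarters of these low-salt failures grow once NaCl alone is raised to 8%. A clear well therefore does not establish a missing nutrient, and the proposed screen would discard usable candidates. Begin with LB containing 80 g total NaCl per litre, allowing 14 days from frozen stock. Retry poor growers at 20 g per litre, and assay every strain that grows again on subculture at either level.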